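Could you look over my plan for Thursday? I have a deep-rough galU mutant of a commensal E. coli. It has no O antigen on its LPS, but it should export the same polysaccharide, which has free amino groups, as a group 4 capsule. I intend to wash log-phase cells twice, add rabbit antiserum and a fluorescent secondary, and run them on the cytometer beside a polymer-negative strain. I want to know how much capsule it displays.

Fix the cells before any washing. Live staining can be weak and erratic, probably because loose capsule washes away, and fixing afterward cannot recover it. Formaldehyde likely anchors the polymer through its amino groups, and polyclonal binding can survive this.

Pellet once, gently, resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin (no Tris, glycine or BSA), and agitate overnight at room temperature. Then wash and stain. The evidence covers one polymer, so initially compare live and fixed halves of several cultures. Keep fixation if the signal becomes stronger and steadier while polymer-negative and preimmune controls stay negative.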